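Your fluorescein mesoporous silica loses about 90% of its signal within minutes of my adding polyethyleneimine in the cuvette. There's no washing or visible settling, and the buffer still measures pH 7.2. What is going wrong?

Probably nothing is wrong with your technique. PEI adsorbs strongly to the negative silica, and coatings containing it can dim the fluorescein roughly 5 to 20 times, even though you might expect a positive surface to repel protons and brighten it. The mechanism is unsettled: PEI may trap protons around the dye, or its amines may quench it directly. Neither bulk pH nor zeta potential tells you what the embedded dye experiences.

The next possibility is that PEI is pulling out loosely held dye and gathering it into self-quenched complexes. It can also bridge particles into aggregates that stay suspended, although that alone is unlikely to cost 90% of the signal.

First, bring equal amounts of silica with and without PEI to 1 M NaOH, rock overnight in the dark, and read at about 490/520 nm. This dissolves the silica and frees the dye, so the signals should converge if its environment was responsible.

To narrow it down, add the same PEI dose to free fluorescein in your buffer at a similar dye concentration. A comparable drop points to a direct interaction, although no drop still leaves quenching at the silica surface possible. Then add about 0.5 to 1 M NaCl, or excess heparin, to the dimmed particles. Recovery supports reversible, electrostatically driven quenching. Run particles with buffer alone alongside to exclude bleaching.

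Take absorbance spectra before and after PEI too. A retained band near 490 to 505 nm means the dye is still there, a shifted or reshaped band suggests protonation, binding or dye stacking, and a raised baseline suggests particle aggregation. Rescan excitation and emission, since a shift can exaggerate the loss at fixed wavelengths. Finally, spin down an aliquot and check the supernatant by absorbance. If it contains dye, wash the starting particles more thoroughly and keep their exposure to PEI short, as it also promotes silica dissolution.

For the next attempt, adjust the PEI stock to pH 7, titrate from about 0.01 to 0.5 mg per mg of silica, and use the lowest dose giving a stable positive zeta potential. Wash off the excess, but expect dimming to persist. To quantify particles, digest samples as above alongside standards from each formulation's own suspension. If they remain too dim, use particles with the dye buried in a dense silica core, or try a rhodamine label.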